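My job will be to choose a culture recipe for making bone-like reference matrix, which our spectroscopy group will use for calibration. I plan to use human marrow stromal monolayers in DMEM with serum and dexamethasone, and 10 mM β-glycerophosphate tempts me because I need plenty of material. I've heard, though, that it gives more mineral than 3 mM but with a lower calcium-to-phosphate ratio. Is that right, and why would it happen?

Yes, the high dose yields more mineral, with a ratio below bone's 1.63. My best bet for the cause is spontaneous precipitation, though phosphate from outside the mineral could contribute. I can't simply blame the ester, since 10 mM sodium phosphate takes the ratio down to about 1. Nor does a low value exclude hydroxyapatite, which still forms with 10 mM β-glycerophosphate.

For a calibration material, composition outranks yield, and staining won't reveal the difference. Either source gives bone-like mineral at 3 mM. Sodium phosphate, mixed to pH 7.4, also avoids the fall and recovery that follow each β-glycerophosphate feed.

Reports from different labs conflict, so I want my own numbers. I'll run two donors and cell-free wells with no supplement, 3 mM sodium phosphate and both ester doses, monitoring medium phosphate around changes. After 28 days I'll fix and wash in Tris-buffered solutions, extract in 1 M HCl for 48 hours at 37 °C, and calculate molar Ca/P from colorimetric assays. Parallel layers will go for X-ray diffraction to identify the phase.

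Provided it passes, I'll use 3 mM sodium phosphate and grow extra plates to make up the quantity.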